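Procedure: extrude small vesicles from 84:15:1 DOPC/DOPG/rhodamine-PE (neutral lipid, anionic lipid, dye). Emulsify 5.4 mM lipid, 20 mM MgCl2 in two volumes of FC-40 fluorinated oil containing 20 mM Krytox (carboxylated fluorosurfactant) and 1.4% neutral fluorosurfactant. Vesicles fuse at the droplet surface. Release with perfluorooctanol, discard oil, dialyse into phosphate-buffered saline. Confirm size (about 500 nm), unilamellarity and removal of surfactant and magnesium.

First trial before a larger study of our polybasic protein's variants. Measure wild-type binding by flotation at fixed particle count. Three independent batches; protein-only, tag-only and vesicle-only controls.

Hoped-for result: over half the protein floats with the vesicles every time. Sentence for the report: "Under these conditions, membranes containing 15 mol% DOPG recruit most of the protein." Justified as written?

The sentence makes two claims: that the membranes recruit most of the protein, and that they contain 15 mol% DOPG.

The hoped-for result would support the first. The controls address protein floating alone, binding through the tag and vesicle background, while the checks on surfactant and magnesium address stray charge. Rhodamine-PE is anionic, but adds little at 1 mol%.

The second claim rests on the starting recipe. Quoting that ratio is reasonable for hydration and extrusion, where the lipids remain together in one aqueous phase. Here the vesicles are broken down and rebuilt at an oil interface, and the oil is then discarded, giving lipids a way to leave unequally.

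Selective transfer is plausible because magnesium bridges Krytox carboxylates to anionic headgroups. DOPG could therefore be preferentially recruited to the interface, retained there on release, or carried away with the surfactant. Each millilitre of aqueous phase contains about 0.8 µmol of DOPG, against 20 µmol of magnesium and 40 µmol of Krytox in the accompanying oil. With a fiftyfold excess of Krytox, there is ample capacity to shift the ratio, although the size and direction of any shift are unknown.

None of the planned checks would detect this. Vesicles with altered DOPG content could still be clean, unilamellar and 500 nm across. Fixing particle count does not fix composition, and three batches could share the same bias. Since polybasic binding often depends steeply on anionic lipid fraction, the discrepancy would matter to both the report and the variant study.

The sentence is therefore not yet justified. The DOPG fraction should be measured in each final, dialysed batch, for example by LC-MS with lipid standards, and the measured value used in the report.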